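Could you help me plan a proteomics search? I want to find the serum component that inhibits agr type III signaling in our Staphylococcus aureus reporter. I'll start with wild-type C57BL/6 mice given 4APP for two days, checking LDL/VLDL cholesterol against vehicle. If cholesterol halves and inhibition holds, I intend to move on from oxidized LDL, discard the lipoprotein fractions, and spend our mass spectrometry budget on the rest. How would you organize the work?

Your decision to discard the lipoproteins rests entirely on cholesterol as evidence that oxidized LDL went down. In wild-type C57BL/6 mice, 4APP leaves half the LDL/VLDL cholesterol, but the LDL recovered is nearly twice as oxidized for its protein content. Together, those suggest about as much oxidized LDL as before. You could throw away your inhibitor and then pay to search for it.

I would organize the work this way.

1. Reserve antioxidant-protected plasma from the drug and vehicle groups before fractionating anything.
2. Measure oxidized phospholipids with E06 on captured apoB particles. Use matching volumes at a shared dilution in the linear range, since overloaded capture hides differences in particle number.
3. Leave the result per volume, undivided by apoB, and try that first for judging depletion. If its decline is clearly shallower than cholesterol's, you removed less than cholesterol suggests.
4. Test the lipoprotein fractions in your reporter alongside the others.

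Keep oxidized LDL in the search, and book the mass spectrometer once those results are in.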